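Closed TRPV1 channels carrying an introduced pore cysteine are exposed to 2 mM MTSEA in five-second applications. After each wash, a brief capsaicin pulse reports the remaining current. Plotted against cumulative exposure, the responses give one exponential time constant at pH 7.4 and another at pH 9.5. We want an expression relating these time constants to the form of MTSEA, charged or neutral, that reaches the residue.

Suppose the active species, at concentration C, binds reversibly and then awaits a slow rearrangement exposing the cysteine. The rate is proportional to occupancy, which saturates:

1/τ ≈ (1/τmin) × C/(K + C).

Here K gives half the maximal rate and need not equal the binding constant. Inverting gives

τ ≈ τmin + τmin × K/C.

Proportional scaling thus requires C to be far below K. If K is roughly 0.2 mM, reducing C from 2 to 0.2 mM moves τ from 1.1τmin to 2τmin. Tenfold depletion only about doubles it. Nor must extra thiolate accelerate a reaction that is waiting for exposure.

Two points always fit a line, so add 0.1 mM total MTSEA at both pH values. Multiply each total by 1/(1 + 10^(pH − 8.5)), using measured pH, to estimate the charged concentration. The rest is neutral. Fit τ against 1/C for each species with a free intercept, and favor the one placing all conditions in order on one rising line. Its intercept is τmin, and slope over intercept is K.

This mechanism remains unproven, so determine both parameters for every site.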